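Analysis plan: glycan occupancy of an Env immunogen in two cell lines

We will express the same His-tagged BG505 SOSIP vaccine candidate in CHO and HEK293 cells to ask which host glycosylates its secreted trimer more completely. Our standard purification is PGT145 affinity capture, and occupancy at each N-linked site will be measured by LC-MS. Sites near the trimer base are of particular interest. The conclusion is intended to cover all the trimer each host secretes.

Each harvest will be split between two purification routes before the hosts are compared. BG505 trimer captured on PGT145 shows upwards of 20% more occupancy at a few sites than trimer obtained by tag capture and size exclusion. These include N190 and N197, and also N611 and N618, far from the apex epitope. If this arises from the antibody retaining a better-glycosylated subset, PGT145 alone could make unequal hosts look alike. We will not presume that the gap has the same size or position in both hosts, or that it appears in both.

1. We will purify half of each clarified harvest on PGT145. The other half will go through Ni-NTA and then size exclusion to separate trimer from the monomers and dimers that the tag also captures. The same peak-pooling rule will apply to both hosts.

2. All four preparations will be digested and analyzed together, with replicates to estimate measurement error. Occupancy will be the occupied signal divided by the total occupied and unoccupied signal for a site.

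3. Within each host, we will subtract the tag-route value from the PGT145 value at every measurable site. We will not rely on a protein-wide mean, in which the many agreeing sites would mask the few that differ.

4. Where the routes agree within error, either value may be used. Disagreements will be retested in a second harvest, and those that recur will be reported as two values identified by route. The tag route will count as a reasonable estimate, with no presumption that it lies closer to the truth.

5. We will calculate the CHO minus HEK293 difference at each site separately for each route.

We will declare one host more complete at a site only when both routes support that ranking. Otherwise, we will report the host comparison at that site as dependent on purification.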